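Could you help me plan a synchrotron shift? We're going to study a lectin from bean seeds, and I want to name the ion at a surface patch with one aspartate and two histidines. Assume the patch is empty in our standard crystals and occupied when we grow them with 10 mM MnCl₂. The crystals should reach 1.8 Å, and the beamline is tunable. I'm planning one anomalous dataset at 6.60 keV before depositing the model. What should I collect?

The usual approach is to confirm manganese at its own edge, but that cannot exclude a second metal. A site that fills only with a manganese salt can give a stronger signal at the zinc edge, and may hold zinc nobody added. That is reason to check your lectin.

First record an X-ray fluorescence spectrum at about 12 keV. If manganese is the only metal, confirm it as planned. If zinc appears, you need to find out whether it sits at your patch, since fluorescence reports on everything in the beam.

Locate the edges by fluorescence scans, then collect from one crystal at about 9.60 and 9.70 keV for zinc, and 6.50 and 6.60 keV for manganese. Bracket any other metal in the spectrum too. Calculate anomalous difference maps with identical phases and resolution, and put the peaks on one scale, trying well-ordered sulfurs as the reference first.

Keep the 9.60 keV dataset even if time is short. Manganese also scatters at 9.70 keV, so only a rise across the edge identifies zinc. Deposit a mixed site if several edges give a jump, and a single metal if only its edge does.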